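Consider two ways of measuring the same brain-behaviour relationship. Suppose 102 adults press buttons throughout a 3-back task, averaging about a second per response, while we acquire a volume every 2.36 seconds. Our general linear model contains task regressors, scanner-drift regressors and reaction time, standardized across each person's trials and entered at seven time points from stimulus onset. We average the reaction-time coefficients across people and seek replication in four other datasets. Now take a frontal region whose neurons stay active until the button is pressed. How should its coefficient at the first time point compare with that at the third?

I'm using a method built around brief, separable events, whose blood-flow responses are delayed and add approximately linearly. I need to check whether a continuous 3-back has the properties it relies on.

Trials here come close together, so the first scan of one trial contains the response to earlier ones. If slow trials cluster, could that produce a large coefficient at time zero? It could in a simple trial average, but my model estimates all seven lags together, assigning earlier trials' contributions to their own later time points. Those span about 14 seconds after onset, covering most of the response. Slow attentional fluctuations or an unmodelled undershoot could leave a small offset, but they would have to rival the main response to reverse the comparison, which seems unlikely for a region behaving as described.

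The method also needs extra neural activity to yield extra BOLD. Sustained working memory may compress the response somewhat, but it is unlikely to saturate it. Extending roughly a second of firing by a few hundred milliseconds should mainly make the response taller, with a slight delay. I don't need the scanner to resolve that interval directly.

The timing then decides it. The first point falls at stimulus onset, or within the first 2.36 seconds depending on slice timing. Fast and slow trials only diverge neurally around the button press, about a second in, and the vascular response needs another second or two to get going. The third point falls at about 4.7 seconds, approaching the peak of that extra signal at roughly 6 seconds.

I expect the first coefficient to be near zero and the third to be clearly positive and much larger, with the maximum around the third or fourth point. The other datasets should show the same pattern when aligned in seconds.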